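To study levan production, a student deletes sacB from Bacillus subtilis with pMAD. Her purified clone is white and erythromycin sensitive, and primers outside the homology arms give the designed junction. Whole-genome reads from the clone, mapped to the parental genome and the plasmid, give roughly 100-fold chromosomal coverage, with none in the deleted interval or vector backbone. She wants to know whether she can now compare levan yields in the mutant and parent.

Junction PCR reports on one locus, whereas shotgun sequencing samples DNA from the entire genome. The distinction matters because pMAD construction can leave a copy of the target at another site. When only junction and vector results are available, PCR with primers inside the deleted sequence is needed to look for it.

Consider what such a copy would do to her data. Its DNA would be fragmented and sequenced along with everything else. Reads align by sequence, so they would map to sacB in the parental reference regardless of where the copy lay. Expected depth is approximately the number of copies per chromosome multiplied by the chromosomal depth. One copy would therefore give something near 100-fold coverage, and no copies would give none.

Her deleted interval has no reads, while the rest of the chromosome is deeply covered. The sequence is absent throughout the genome, and an internal PCR would add nothing. The junction and loss of the backbone are also established.

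She can proceed as planned, growing replicate mutant and parent cultures with sucrose and comparing levan yield per unit of biomass.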